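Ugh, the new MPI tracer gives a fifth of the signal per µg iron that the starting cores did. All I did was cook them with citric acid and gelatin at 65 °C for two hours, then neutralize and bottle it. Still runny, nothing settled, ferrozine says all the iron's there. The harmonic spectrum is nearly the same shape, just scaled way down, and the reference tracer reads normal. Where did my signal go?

My best bet is that the warm citric acid dissolved most of your cores. The resulting iron citrate, along with any fragments below about 3 nm, stays in the liquid after neutralizing and counts in a total iron ferrozine assay, but gives essentially no MPI signal. Since you never washed the product, about 80% nonmagnetic iron plus 20% surviving cores would give just this scaled-down spectrum.

Clustering or gelatin hindering particle rotation comes a distant second, because either usually changes the spectrum's shape. Oxidation alone is unlikely to cost you fivefold.

I'd check in this order:

1. Dilute an aliquot and pass it through a 30 kDa spin filter, slightly warm to limit gelatin clogging. Run the starting cores alongside. A yellow, iron-rich filtrate with no magnetic signal confirms dissolution.
2. Wash the retained particles and assay both fractions, with full digestion and reduction. Signal per µg of retained iron should climb toward the original value, though gelatin can hold back some dissolved iron and the filter can retain fragments.
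3. If little iron passes through, record a magnetization curve on a frozen aliquot. Extrapolate the linear high-field part to zero field to exclude paramagnetic iron, and divide by total iron. A value near a fifth of the original still means nonmagnetic iron. A normal value points to clustering or restricted rotation, so check DLS and try adding more dilute cores slowly to the gelatin.

If it is dissolution, you can rescue the survivors by dialysis or on a magnetic column, which also removes the fragments, but the lost signal won't return.

For the next batch, use trisodium citrate, starting around 10 mM at pH 7. Dissolve the gelatin separately, adjust it to the same pH, and combine at about 40 °C for 30 to 60 minutes. Type B gelatin is the safer choice, since it is negatively charged there and less likely to bridge citrated cores. If you need the acid step, keep it to a few minutes with minimal acid, and neutralize before adding gelatin.

Wash before normalizing to iron, and measure an aliquot after each step, correcting for dilution, so any loss shows up where it happens.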